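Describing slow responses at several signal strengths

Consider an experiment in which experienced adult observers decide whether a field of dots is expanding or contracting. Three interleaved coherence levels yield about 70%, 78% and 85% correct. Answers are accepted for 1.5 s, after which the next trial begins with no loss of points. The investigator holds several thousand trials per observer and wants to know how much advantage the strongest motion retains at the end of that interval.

Expect little or none. Observers familiar with a response window appear to lower their standard of evidence continuously, whether or not lateness is punished. A choice made at the limit then reflects almost no net evidence, whatever the coherence. All three curves should approach 50%, with the easiest dropping furthest, and omissions should be scarce. Truncating a fixed-bound model would misleadingly leave the curves above chance.

To measure the endpoints, fit each observer's trials at each coherence with

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0).

Here p is the probability correct and RT is response time. Keep b1 nonnegative, and search a grid for the breakpoint a that minimizes squared error. Substitute RT = 1.5 s and calculate group confidence intervals. Avoid comparing final bins, whose earlier responses preserve the easy condition's advantage.

This pattern has not appeared in every laboratory. Before accepting it, confirm that steep declines and near-chance endpoints accompany rare omissions, that the RT tails are smooth, and that simulated fixed-bound data do not give the same endpoints.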